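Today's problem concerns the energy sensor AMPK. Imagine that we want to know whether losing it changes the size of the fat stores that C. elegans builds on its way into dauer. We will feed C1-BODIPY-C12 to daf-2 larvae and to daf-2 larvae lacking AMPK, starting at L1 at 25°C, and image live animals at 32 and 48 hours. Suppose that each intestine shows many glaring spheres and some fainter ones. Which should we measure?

Measure the glaring ones along with the rest. If you learned your microscopy on adult worms, you will be tempted to call them gut granules and mask them. But in daf-2 animals fed this way, both during dauer entry at 32 hours and in the new dauer, the bright structures are mainly lipid droplets. Mask them and you will be comparing whatever droplets happen to be left.

The identification rests on more than appearance. A day 0 dauer shows a similar pattern even when glo-4 is mutated and gut granules are absent. And at 32 hours, fixed fat stains give the same picture as the live dye, with or without AMPK.

Here is how we run it. First, we synchronize L1 larvae of both strains and put them on dye plates at 25°C. They have to take in the label while growing, since feeding stops in dauer.

Second, we watch the clock. Droplets reach their greatest size at roughly 32 hours and are getting smaller by 48 hours, which is dauer day 0. We compare the strains within each time point, or age will masquerade as genotype.

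Third, we use one set of microscope settings and measure diameters without throwing anything out for being bright. This is the choice that matters most.

Fourth, we confirm any size difference in fixed siblings, using BODIPY or Oil Red O.

What if you doubt the assignment in the AMPK mutant at 48 hours, or later bring in another background? Cross in glo-4 and image the two versions together, matching stage, dye and settings. When the pattern holds up without gut granules, you know that they supply little of it.

So our analysis instructions will say that the glaring spheres stay in the data and are scored as lipid droplets.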